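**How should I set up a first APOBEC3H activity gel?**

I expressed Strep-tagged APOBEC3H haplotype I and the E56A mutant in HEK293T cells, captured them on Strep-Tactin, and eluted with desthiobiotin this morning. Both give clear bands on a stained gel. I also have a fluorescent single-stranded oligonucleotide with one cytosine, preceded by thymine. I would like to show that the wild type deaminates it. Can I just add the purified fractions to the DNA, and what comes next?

Yes, use your fractions in an ordinary solution assay. The preparation that calls for caution is GST-tagged haplotype I from insect cells, which can become undetectably weak on leaving glutathione resin and should be tested on freshly washed beads. Yours is Strep-tagged protein from human cells, and that form can be eluted with desthiobiotin in an active state.

These are reasonable starting conditions:

1. Keep the fractions on ice. Use your stained gel to bring wild type and E56A to the same concentration.
2. Prepare a few enzyme dilutions, each in 18 µL of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Set up matching E56A tubes, a buffer-only tube, and a spare wild-type tube that will receive no glycosylase. Prepare another tube for a uracil-containing version of the substrate.
4. Include a parallel set with RNase A, because RNA carried through purification can inhibit APOBEC3H.
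5. Start each reaction with 2 µL of 1 µM oligonucleotide, giving 100 nM, and leave it at 37°C for two hours.
6. Add uracil DNA glycosylase and incubate as the supplier directs. This removes the uracil created by deamination.
7. Add NaOH to 100 mM and heat at 95°C for about ten minutes to break the DNA at the abasic sites.
8. Add formamide loading buffer, separate the fragments on a urea polyacrylamide gel, and scan the fluorescence.
9. Subtract the background from each band. The fraction deaminated is product/(product + remaining substrate).

The uracil control should be cleaved almost completely, while the mutant, buffer-only and no-glycosylase lanes should lack product. With those controls behaving, a wild-type band at the position of the cleaved uracil control demonstrates deamination. If it is faint, add more enzyme and see whether the RNase-treated set did better.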